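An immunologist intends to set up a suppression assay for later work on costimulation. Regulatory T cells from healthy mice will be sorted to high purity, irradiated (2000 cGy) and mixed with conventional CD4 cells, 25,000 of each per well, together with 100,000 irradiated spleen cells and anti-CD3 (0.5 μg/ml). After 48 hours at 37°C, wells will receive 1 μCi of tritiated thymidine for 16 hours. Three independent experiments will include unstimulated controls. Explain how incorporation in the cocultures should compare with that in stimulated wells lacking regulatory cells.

If this assay misled you despite quiet unstimulated wells and strong stimulated counts, the first step I would revisit is irradiation of the regulatory cells, because neither control reports on their function. A dose of 2000 cGy prevents division and will kill a growing share of them during culture. Suppression, however, does not require them to divide. It depends on activation, IL-2 capture and CTLA-4 acting on the accessory cells, and much of it takes effect during the first day or so, when responders are beginning to make IL-2. To abolish it, irradiation would have to disable most of the regulatory cells very early. Fresh cells commonly suppress at one per four responders, so your 1:1 ratio leaves room for substantial losses. Weaker suppression is plausible, but its disappearance is unlikely.

The opposite error would be lower counts caused simply by adding more cells, through crowding or unlabelled thymidine released as they die. Yet you are only going from 125,000 to 150,000 cells per well, and both conditions already contain 100,000 irradiated splenocytes. That increment is too small to mimic strong suppression. Wells with 25,000 irradiated conventional cells in place of the regulatory cells would confirm this.

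I also considered whether the stimulus could override suppression, as strong CD28 signalling or added IL-2 can. Anti-CD3 at 0.5 μg/ml with splenic accessory cells is a moderate stimulus that is normally well suppressed, so this matters mainly for your later costimulation work.

You should therefore see clearly lower incorporation in the cocultures than in stimulated wells lacking regulatory cells, as a rough estimate by half or more, though probably still above the unstimulated background. The pulse from 48 to 64 hours falls during active responder proliferation, and the irradiated populations contribute little, so the reduction can be read as suppression of conventional CD4 cell proliferation.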